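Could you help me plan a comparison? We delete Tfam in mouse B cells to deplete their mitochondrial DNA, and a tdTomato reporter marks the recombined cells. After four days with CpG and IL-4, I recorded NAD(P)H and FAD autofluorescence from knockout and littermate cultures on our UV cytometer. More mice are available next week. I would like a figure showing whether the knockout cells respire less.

Build the figure around the oligomycin response. Acute inhibition lowers FAD/(NAD(P)H+FAD), but your knockouts may miss almost the whole NAD(P)H gain of activation. They would then have a higher ratio while respiring less.

1. Prepare resting and activated cells of both genotypes to reveal that missing gain. Match subsets, and use tdTomato-negative cells as internal controls.
2. Hold aliquots in glucose-free and glucose-containing media for 45–60 minutes, since glucose can change the gap between genotypes.
3. At constant temperature, excite at 355 nm and collect NAD(P)H at 450/50 and FAD at 560/40. Verify that tdTomato and antibodies affect neither channel. Plot both medians beside the ratio.
4. Take a baseline, add oligomycin titrated around 10 µM, and reread until stable. NAD(P)H should climb in respiring cells. A high ratio with hardly any climb points to a defect.
5. Follow with about 5 µM FCCP, which should undo the rise in controls.

Not every laboratory sees this reversal, so establish its size in your cultures and confirm the defect by oxygen consumption.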